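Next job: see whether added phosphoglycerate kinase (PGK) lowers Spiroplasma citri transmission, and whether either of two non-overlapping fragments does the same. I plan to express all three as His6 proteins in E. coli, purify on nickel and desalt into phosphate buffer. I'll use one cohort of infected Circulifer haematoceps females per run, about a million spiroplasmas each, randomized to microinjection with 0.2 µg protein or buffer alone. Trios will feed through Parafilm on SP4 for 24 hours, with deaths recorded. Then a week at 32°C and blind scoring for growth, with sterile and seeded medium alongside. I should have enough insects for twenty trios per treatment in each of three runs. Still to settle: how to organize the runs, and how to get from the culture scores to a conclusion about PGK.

Let's follow the protein first. It enters the hemolymph with its tag and traces of E. coli material, which might reduce transmission nonspecifically. That would require substantial sickness or interference from just 0.2 µg, which is unlikely. The fragments share the tag and purification, so an inactive one would largely answer this concern. If all three inhibit, we add an unrelated His6 protein.

Now we follow the spiroplasmas through salivary glands and saliva into SP4. Dead insects deliver fewer, but we record deaths and can check that survival is comparable. Culture then turns even a small inoculum into a positive, so we measure the probability of transmission per trio.

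We can go ahead, interleaving all four treatments within each run and keeping recovery time fixed. We filter the fed medium at 0.45 µm, treat seeded controls identically and confirm helical cells in positives. We then compare positive trios out of sixty per treatment by logistic regression, with run as a block, testing each protein against buffer. A consistent reduction with similar survival means added PGK lowers transmission, and one active fragment localizes that activity, consistent with competition for host binding sites. Equal masses give more fragment molecules, so we should not rank potency.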